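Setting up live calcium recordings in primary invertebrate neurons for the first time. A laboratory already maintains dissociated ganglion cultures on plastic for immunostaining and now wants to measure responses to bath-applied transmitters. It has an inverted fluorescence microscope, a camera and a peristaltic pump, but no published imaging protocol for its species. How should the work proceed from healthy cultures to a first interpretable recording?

Get a repeatable response to high potassium before trying any transmitter, since that tests the cells, dye and optics together.

First, establish the cultures on glass-bottomed dishes coated with concanavalin A or polylysine, because plastic images poorly. Use a related species' saline, matched to your medium's osmolarity. If cells dislike glass, try imaging-grade polymer dishes.

Load with 5 µM Cal-520 AM or Fluo-4 AM and 0.02% Pluronic for 45 minutes at culture temperature, then wash and rest for 20 minutes. Aim for faint, even fluorescence. Speckles call for shorter or cooler loading, and fading in darkness for 1 to 2.5 mM probenecid.

Using a 20× objective and GFP filters, start at two frames per second with 50 to 100 ms exposures, minimal light and fixed gain. Perfuse at 1 to 2 mL per minute, timing solution arrival beforehand with fluorescein.

Apply 50 mM potassium, replacing sodium, for 10 to 20 seconds, three times at five minute intervals. Once those responses match and a saline-to-saline switch does nothing, record a minute of baseline, a transmitter pulse (100 µM acetylcholine is a reasonable start), washout and a final potassium pulse. Subtract background and calculate ΔF/F per soma. A response that follows arrival, recovers and repeats is one you can interpret.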